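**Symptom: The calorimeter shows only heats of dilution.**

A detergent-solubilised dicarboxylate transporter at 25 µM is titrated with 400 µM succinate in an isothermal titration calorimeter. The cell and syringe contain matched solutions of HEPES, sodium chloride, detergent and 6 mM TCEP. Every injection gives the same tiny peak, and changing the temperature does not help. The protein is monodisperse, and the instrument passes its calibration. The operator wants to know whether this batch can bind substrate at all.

The 6 mM TCEP stands out, because it carries three carboxylates and vastly outnumbers the succinate. Although bulky, it may already occupy the site, so fresh protein would look equally inactive. Exchange the sample into reductant-free buffer, or use β-mercaptoethanol or at most 0.5 mM TCEP. Dissolve the succinate in that same buffer and repeat. Then add neutralised TCEP back to both solutions in a fresh run, holding pH and sodium constant, to see whether binding weakens. The concentration limit rests on one transporter, so confirm it for yours.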